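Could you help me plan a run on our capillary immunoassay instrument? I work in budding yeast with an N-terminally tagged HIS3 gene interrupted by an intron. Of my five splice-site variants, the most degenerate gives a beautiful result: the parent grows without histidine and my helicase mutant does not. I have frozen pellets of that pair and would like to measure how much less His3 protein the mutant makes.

Grow both strains with all five variants before booking the instrument. A trace of His3 can support a colony, so the variant that stops your mutant may yield almost no protein in the parent either. Your frozen pair could give two flat traces despite a real defect.

1. Spot all ten cultures without histidine, and run equal amounts of their lysates.
2. Find the variants whose full-length peak in the parent stands well above baseline and within the linear range.
3. Among those, choose one that drops clearly in the mutant. Expect it to be of middling strength, since the best intron may splice well in both. It is fine if both strains grow with it.
4. Measure that variant in independent cultures, with the best intron alongside as a detection control. A shorter tagged product from unspliced RNA, if stable and large enough to resolve, confirms expression.

Keep the degenerate variant for the growth figure, and show the whole series to link it to the protein data. Use it for both purposes only if its parental peak proves comfortably measurable.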